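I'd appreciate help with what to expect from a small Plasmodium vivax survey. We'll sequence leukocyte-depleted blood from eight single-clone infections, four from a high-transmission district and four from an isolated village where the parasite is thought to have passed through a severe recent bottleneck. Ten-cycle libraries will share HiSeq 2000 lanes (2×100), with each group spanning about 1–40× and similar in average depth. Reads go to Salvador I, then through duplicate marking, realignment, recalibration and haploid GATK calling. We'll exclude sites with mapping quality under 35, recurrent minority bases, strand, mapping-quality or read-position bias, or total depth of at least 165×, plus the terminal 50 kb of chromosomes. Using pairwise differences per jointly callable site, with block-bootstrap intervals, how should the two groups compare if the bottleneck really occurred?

Let's ask what the processing could add to or remove from true diversity, which is roughly one difference per one or two thousand bases. Ten PCR cycles and shared HiSeq 2000 lanes should introduce few errors or misassigned reads, but near 1× a wrong base has nothing to outvote it. To hide a severe bottleneck, false differences would have to approach true diversity. Quality-filtered calls should fall below that, and similar depths give both groups a similar error floor. We can check by dropping the shallowest samples.

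Next, the 165× ceiling could remove ordinary sequence if summed depth approaches it, so we should check the depth histogram. Along with the mapping and subtelomere filters, though, it removes the same regions from both groups. Counting only jointly callable sites also stops missing data from masquerading as similarity.

We should therefore see fewer pairwise differences in the village, probably with long, nearly identical tracts shared between isolates, while district pairs differ throughout the genome. A severe bottleneck leaving few lineages should give clearly separated intervals, although surviving unrelated lineages will still differ at ordinary levels. Those intervals describe these eight genomes, and low diversity would support a bottleneck without excluding a recent clonal outbreak.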